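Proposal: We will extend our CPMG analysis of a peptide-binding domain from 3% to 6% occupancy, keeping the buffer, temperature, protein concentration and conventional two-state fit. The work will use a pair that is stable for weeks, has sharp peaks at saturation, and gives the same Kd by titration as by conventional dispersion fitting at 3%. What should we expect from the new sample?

Review: Degradation during long acquisitions is the obvious concern, but weeks of stability are ample.

I also considered the fit's built-in equality of free and bound R2, since a wrongly imposed value biases the parameters estimated alongside it. That requires the complex to relax appreciably differently from the free domain. Even short peptides can bring this about by exchanging among bound conformations. Peaks then stay weak near saturation, and Kd can be overestimated about tenfold despite correct shifts, unless the population is fixed by titration and bound R2 is freed.

This pair has sharp bound peaks and two independent Kd estimates that agree, which are the conditions under which equal R2 is reasonable. More peptide simply makes more of the same complex. Expect larger dispersions, about twice the fitted population, and unchanged Kd and |Δω| within error. I support using the conventional fit as proposed.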